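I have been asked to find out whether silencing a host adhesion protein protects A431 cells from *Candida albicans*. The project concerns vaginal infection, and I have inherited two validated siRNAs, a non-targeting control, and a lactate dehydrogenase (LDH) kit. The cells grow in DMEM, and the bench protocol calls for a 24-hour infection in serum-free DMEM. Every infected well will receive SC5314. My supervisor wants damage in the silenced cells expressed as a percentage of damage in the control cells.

My first question is whether the fungus will make hyphae under these conditions, since damage depends on them. Serum-free DMEM causes trouble when clinical vaginal isolates are being compared. Most remain yeasts or make only short germ tubes, so they can look harmless, and that job calls for RPMI-1640. My only strain, however, is SC5314, the reference, which filaments and causes reproducible damage in DMEM. What varies here is the host cell. I will keep the bench protocol.

1. I will transfect cells with each siRNA and seed about 5 × 10⁴ per well in a 96-well plate, timing confluence to coincide with silencing. Spare wells will let me confirm knockdown and count cells.
2. I will assign replicate infected and uninfected wells to each siRNA on the same plate, because transfection alone can release LDH.
3. After overnight serum starvation, I will give each well 100 µL of fresh serum-free, phenol red-free DMEM.
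4. I will add one yeast per 100 cells in that same medium. For 5 × 10⁴ cells, this means 100 µL at 5 × 10³ yeasts/mL. Uninfected wells get medium alone.
5. After 24 hours at 37°C in 5% CO₂, I will check that hyphae have formed and that uninfected monolayers are healthy.
6. I will spin the plate gently, collect the supernatants, and measure LDH, making sure the infected control is clearly above background and within the kit's linear range.
7. For each siRNA, I will calculate 100 × (infected silenced − uninfected silenced)/(infected control − uninfected control).

I will repeat this on separate days. If both siRNAs consistently lower damage at comparable cell numbers, I can report that silencing protects these cells against SC5314.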